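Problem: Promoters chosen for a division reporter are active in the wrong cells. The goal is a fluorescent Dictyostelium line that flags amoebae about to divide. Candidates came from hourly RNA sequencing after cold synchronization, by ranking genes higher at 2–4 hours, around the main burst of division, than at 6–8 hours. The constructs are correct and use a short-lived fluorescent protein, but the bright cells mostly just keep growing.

Remedy: Reselect promoters from genes that peak about 5–7 hours after release, ahead of the second division, and significantly exceed their 3-hour level. Exclude hours 0–2. The original ranking probably captured growth genes, which are already peaking at 3 hours, while putting real M/S expression in the baseline. Transcripts lead visible division, and the first burst, although sharper, poorly reflects normal M/S expression. These windows are provisional, so check that they match markers from unsynchronized cells of your strain before cloning again.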